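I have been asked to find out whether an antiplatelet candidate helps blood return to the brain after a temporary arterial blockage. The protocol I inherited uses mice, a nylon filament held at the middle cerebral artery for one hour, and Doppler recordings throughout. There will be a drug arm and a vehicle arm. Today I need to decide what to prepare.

What will remain for the drug to treat once I pull the filament? With plain nylon, perhaps very little, since controls can regain upwards of 80% of their flow. I could wrongly discard a good candidate.

I need a surface that activates platelets. I will heat-blunt the filaments, dip them repeatedly in fibrillar collagen at 1 mg/ml, and air-dry them, weighing a batch to confirm about 5 µg apiece. That should hold reflow near one-third of baseline while remaining treatable. Support for this is thin, so I will check coated against plain filaments before dosing anything.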